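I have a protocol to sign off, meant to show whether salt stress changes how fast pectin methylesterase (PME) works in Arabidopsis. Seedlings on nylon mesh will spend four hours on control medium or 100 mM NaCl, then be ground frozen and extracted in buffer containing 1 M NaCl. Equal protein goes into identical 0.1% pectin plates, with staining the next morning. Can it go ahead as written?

Following the treatment through the steps, I see that it stops distinguishing the samples well before the reaction begins. That's harmless if it leaves a permanent mark on the enzyme or changes its supply. But an effect that needs continuing contact can't be read once both samples have been given the same company. Here the contrast between salty and normal walls ends in the mortar, after which even the controls are steeped in NaCl. I'd get much the same halos from both and report a misleading negative.

With Arabidopsis PME, salt in the reaction raises activity, while a few hours of salt on the seedlings leaves extractable activity about where it was. Most likely the plant's existing enzyme is being stimulated.

So I'll make three changes before signing. The extraction salt becomes 500 mM KCl, with the same buffer volume in each well. At least three independent extracts each go onto two gels, one with water added and one with 100 mM NaCl, with boiled samples to reveal staining artefacts. And extra seedlings, collected at four and 24 hours, go for 2F4 blots to check whether their own pectin has become less methylesterified.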